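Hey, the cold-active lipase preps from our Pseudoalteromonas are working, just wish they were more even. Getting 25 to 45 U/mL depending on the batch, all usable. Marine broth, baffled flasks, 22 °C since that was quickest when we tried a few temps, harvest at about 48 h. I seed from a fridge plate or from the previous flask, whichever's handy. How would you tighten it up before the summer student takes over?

I'd fix the inoculum first, since it's the likeliest source of the spread. A fridge plate and a previous flask give different cell numbers and lag times, so 48 h catches each batch at a different stage. Pseudoalteromonas can also lose viability on cold plates, and repeated transfers can select for variants. With every batch usable, there's no need to redesign the rest.

Make 30 or so single-use vials from one good culture in 20% glycerol and keep them at minus 80 °C. For each batch, thaw one into 10 mL of marine broth, grow it overnight for a fixed time, and seed the production flask to an OD600 of 0.05. If you lack the freezer space, use a freshly grown plate from the master stock each time. Keep the flask type, fill and shaking the same, for example 50 mL in a 250 mL flask at 180 rpm.

Then run one time course, measuring OD and activity about every 8 to 12 h from 24 to 72 h. Pick a harvest time where activity is fairly flat, as secreted proteases can erode it later. Spin cold and freeze in aliquots straight away. Staying at 22 °C is fine, though the fastest growth doesn't always give the most cold-active enzyme. If activity peaks sharply and falls, try a flask at 15 to 18 °C for longer, which may give a more forgiving harvest window.

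It's also worth including an aliquot of one frozen reference prep in every assay, because lipase substrates and assay temperature add scatter of their own. If the reference moves with the batches, tighten the assay. If it holds steady and activity per OD is constant, the remaining variation is in growth.

Put it all on one page, with a log for broth lot, harvest time, OD and activity. Run three batches to set an expected range (within about 15% of the mean is a reasonable goal), and have the student do one alongside you.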